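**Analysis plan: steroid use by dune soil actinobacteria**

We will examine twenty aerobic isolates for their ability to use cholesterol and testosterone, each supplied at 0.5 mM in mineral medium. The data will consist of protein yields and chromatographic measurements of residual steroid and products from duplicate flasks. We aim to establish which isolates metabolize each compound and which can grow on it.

No strain–steroid pair will be classified as negative from one medium. Some actinobacteria are active only with a particular carrier, so a uniform recipe can undercount degraders. Pairs will be judged separately, since a strain that uses cholesterol unaided can still require cyclodextrin for testosterone.

Testing will proceed in three rounds, and a pair will leave the sequence at its first reproducible, controlled positive.

1. All pairs will be incubated without a carrier.
2. Negatives will be repeated in 1% methyl-β-cyclodextrin and, separately, in 0.1% tyloxapol. These doses are provisional and will be reduced if they impair growth on a known substrate.
3. Remaining negatives will receive an additional organic substrate under all three delivery conditions, because some strains require both supplement and carrier.

Uninoculated and steroid-free controls will match each medium. We will extract entire cultures to include undissolved and cell-bound steroid.

Steroid loss or product formation clearly beyond controls will count as metabolism. Growth will require steroid removal in unsupplemented cultures, with protein above the steroid-free control. Pairs failing all three rounds will be reported as "metabolism not detected under the conditions tried."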